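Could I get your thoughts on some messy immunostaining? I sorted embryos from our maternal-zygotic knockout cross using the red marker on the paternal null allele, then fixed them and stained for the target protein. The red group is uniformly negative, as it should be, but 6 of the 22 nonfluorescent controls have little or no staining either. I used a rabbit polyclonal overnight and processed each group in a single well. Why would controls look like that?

Most likely those six are mutants whose red marker was too faint when you sorted. A red embryo reliably carries the allele, but a dark one may just be slow to express it, which would give you exactly this clean mutant group and mixed control group. Even a marker with its own PGK promoter can stay faint until the embryo strongly transcribes the host gene, so you may have sorted just as it was coming on.

Your counts offer a quick check. The cross should give half of each, so if you had about ten red embryos, moving six across would make it sixteen each. A red group near 22 would favour the other explanations:

- They may be true controls that haven't made much protein yet. These embryos also lack the maternal supply and depend on one paternal allele, so younger ones can look negative. Compare nuclear counts, and fix 12 to 24 hours later if the weak ones are behind.
- Some may be unfertilised, fragmented or arrested, and so express neither the marker nor the protein. Check DAPI and exclude them by the same criteria in both groups.
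- Staining may have been uneven, though that is less likely within one well unless embryos clumped or floated. Keep them separate and submerged, permeabilise in 0.25 to 0.5% Triton for 20 minutes, and include a second antibody as a positive control.

The deciding test is to recover the six, plus a few well-stained controls and red embryos, and genotype them individually. Use proteinase K lysis and a short nested PCR, since fixed embryos amplify poorly. Target the marker and the wild-type allele, because every embryo has a maternal deleted allele. If PCR fails, try an antibody against the red protein in a spare channel, which can reveal expression you missed live.

Next time, use your gene's zygotic onset as a rough guide and sort as long after it as the experiment allows, which could mean E4.5 for a gene that rises in blastocysts. Recheck the dark group with a longer exposure just before fixing, and track embryos individually for genotyping after imaging. Don't drop or reassign the six on target staining alone, because that would assume the result you are testing.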